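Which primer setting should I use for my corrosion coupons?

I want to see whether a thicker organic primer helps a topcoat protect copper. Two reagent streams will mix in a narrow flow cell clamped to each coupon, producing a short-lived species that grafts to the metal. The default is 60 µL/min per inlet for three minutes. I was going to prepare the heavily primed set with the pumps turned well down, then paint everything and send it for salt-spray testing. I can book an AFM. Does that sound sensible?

Before painting anything, prime spare coupons at 12, 60 and 240 µL/min per inlet, two per flow, for your actual three minutes. You need to know which setting really gives more primer, or you could read the corrosion results backwards.

Turning the pumps down can cost you thickness. Nitrobenzenediazonium with iodide on graphite gives only a monolayer in a short, slow run, where accumulating iodine may destroy the film-forming radicals. Very fast flow also gives a monolayer, but a middling flow gives about twice as much in the channel's centre. It takes around an hour for slow flow to get close. Whether your reagents on copper do likewise is what the spare coupons will tell you.

Measure the AFM step to bare copper at the same spot in each channel footprint, taking care not to cut the metal. Record hole coverage too, since gaps can let corrosion start.

Take the thickest setting if its lead exceeds the spread between duplicates, and otherwise go by coverage and reagent use. Then try longer priming at that setting, and send off the heavily primed set once you have confirmed it is thicker.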